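Does a passed test show that the part you altered still works?

Bacteria can pass a test for feeding on iron from transferrin without having its receptor. When plates contain only a little chelator, another transporter probably picks up iron that the protein sheds. Normal growth then says nothing about the receptor.

A mutated fragment of the protein Alix can pass a test for binding its viral partner despite losing one of two contacts. The remaining contact holds the pair together, and the loss shows only when that is removed too. Neither test distinguishes between ways of succeeding.

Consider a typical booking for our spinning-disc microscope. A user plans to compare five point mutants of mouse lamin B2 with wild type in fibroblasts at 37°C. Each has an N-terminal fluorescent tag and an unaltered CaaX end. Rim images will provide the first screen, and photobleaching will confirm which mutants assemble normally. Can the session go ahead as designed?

We would ask for a change. The screen and its confirmation can both be satisfied by something other than the process under study, and such a fallback makes damage look slight. Lamin assembly is the receptor or broken contact in this comparison, and the farnesyl anchor on CaaX is the fallback. Defective mutants could be certified as normal twice over. That is known for a fly lamin, and is plausible but untested for yours.

To find out whether the anchor is hiding assembly or import defects, bring twelve constructs. Prepare wild type and all five mutants with CaaX intact, and again with its cysteine mutated to serine. Unanchored wild type is essential, since losing farnesylation weakens rim targeting by itself. At matched expression, we will image each set and bleach rim, nucleoplasm and cytoplasm separately. Report a mutant as having no detectable defect only if it matches its control in both sets.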